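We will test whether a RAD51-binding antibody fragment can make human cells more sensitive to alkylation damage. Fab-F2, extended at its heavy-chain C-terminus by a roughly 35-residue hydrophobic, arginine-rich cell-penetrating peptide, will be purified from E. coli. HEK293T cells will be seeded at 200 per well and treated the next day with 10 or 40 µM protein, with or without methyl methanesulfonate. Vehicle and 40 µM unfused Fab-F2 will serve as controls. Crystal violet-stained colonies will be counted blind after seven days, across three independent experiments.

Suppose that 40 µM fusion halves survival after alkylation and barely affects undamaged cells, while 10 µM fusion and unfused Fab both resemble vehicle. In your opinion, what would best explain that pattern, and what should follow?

Sensitisation with little effect on undamaged cells fits impaired repair, since RAD51 helps rescue replication forks stalled by alkylation. Inactive unfused Fab suggests that entry requires the peptide, and needing 40 µM is reasonable given inefficient endosomal escape.

Might the peptide obstruct RAD51 binding? It sits beyond the constant domain, at the opposite end of the Fab from the binding loops, so interference is unlikely. Lost binding would also weaken sensitisation, so it cannot explain the positive result.

The natural next step is to confirm the mechanism by measuring damage-induced RAD51 foci and recombination, alongside a nonbinding Fab fusion. The best explanation is that enough fusion enters cells at 40 µM to inhibit RAD51-dependent repair.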